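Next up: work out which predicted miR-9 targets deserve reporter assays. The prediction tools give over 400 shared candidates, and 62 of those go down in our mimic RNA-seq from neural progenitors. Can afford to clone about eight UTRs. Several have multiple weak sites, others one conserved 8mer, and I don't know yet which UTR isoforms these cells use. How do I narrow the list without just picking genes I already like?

Check which sites your cells actually express first, then rank the survivors using rules written down beforehand, with gene names hidden.

1. Inspect 3' UTR coverage for all 62 in your control RNA-seq, alongside PolyASite or public neural progenitor 3' end data. Drop poorly expressed genes and sites beyond the dominant UTR end.

2. Rank by TargetScan context++ score, summed over the retained sites. This puts both site patterns on one scale, though a conserved 8mer usually beats several 6mers. Give extra credit to sites roughly 10 to 40 nucleotides apart, which can cooperate.

3. Combine that rank with the size and consistency of repression. If intronic coverage allows, favor genes whose exonic reads fall while intronic reads hold steady, which suggests post-transcriptional regulation.

4. Break ties with neural AGO CLIP peaks. Better still, test the top 20 by qPCR after miR-9 inhibition, since mimics can repress targets that endogenous levels don't.

5. Clone the top five, the two best remaining multisite candidates and one established target, such as NR2E1, as a positive control. Confirm ambiguous ends by 3' RACE first.

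Budget for a seed mutant of each, since loss of repression is what shows the site is responsible. If that stretches funds, take six pairs over eight unpaired UTRs, and start with 5 to 10 nM mimic.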